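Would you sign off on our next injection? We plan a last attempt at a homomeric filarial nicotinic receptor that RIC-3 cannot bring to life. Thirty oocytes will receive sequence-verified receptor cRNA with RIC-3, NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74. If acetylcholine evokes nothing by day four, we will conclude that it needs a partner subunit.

You are treating the fullest mixture as the most favourable test. Extra components can also subtract, by disturbing a shared process or exhausting its capacity. Six helpers might do either to receptor production, sending you after a subunit that was never missing.

I would change the injection first. A pool can be silent even when several of its members would rescue the receptor, so its failure excludes none of them. Put UNC-50 and UNC-74 aside. Run receptor plus RIC-3, a proven relative, and three groups adding only NRA-2, only NRA-4 or only EMC-6 to the baseline. Use 12.5 ng of each cRNA and 12 to 15 oocytes per group, recorded on the same day. Reproduce the best result in new oocytes, and make any larger mixture beat it before you adopt it.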